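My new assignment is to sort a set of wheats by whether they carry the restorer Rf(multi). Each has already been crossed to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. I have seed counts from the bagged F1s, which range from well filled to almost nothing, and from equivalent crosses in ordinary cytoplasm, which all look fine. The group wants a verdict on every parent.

I can trust the well-filled heads, but the empty ones leave the question open. Having just one copy should still give about two thirds of full set. Yet a sound allele can fail in the F1 and work at that same dose after backcrossing. The ordinary-cytoplasm crosses cannot distinguish this from a defective 1BS.

That means I must ask for another generation. I will pollinate the barren F1s with the 1RS.1BL maintainer, so that the cytoplasm stays and any 1BS is the candidate's. Selfing would not do, as nonrestorer pollen is poorly transmitted. After genotyping, I should have about half left as 1B + 1RS.1BL plants. I will bag and score these individually alongside the tester, ordinary-cytoplasm controls and a known one-copy restorer.

If they match that restorer, near 2 seeds per spikelet, the parent has a functional allele. I expect so, although the precedent is slim and unexplained. If they stay empty, I owe them further backcrosses and a different tester before I give a negative verdict.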